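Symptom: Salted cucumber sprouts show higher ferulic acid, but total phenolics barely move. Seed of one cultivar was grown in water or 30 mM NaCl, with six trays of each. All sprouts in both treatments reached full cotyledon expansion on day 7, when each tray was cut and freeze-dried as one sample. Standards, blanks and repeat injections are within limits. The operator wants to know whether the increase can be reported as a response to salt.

Most people would first compare salted and control trays compound by compound, and here that is the correct course.

The comparison becomes unreliable when a tray's sample combines sprouts that became ready at widely different times, such as one and two weeks after sowing. Those cohorts can differ in phenolics by more than the salt effect and need not respond alike. Salt can even raise a pooled concentration merely by increasing the late cohort's share. Such trays need separate harvests and a cohort factor in the analysis.

In this run, however, every sprout was ready on day 7 in both treatments. Each tray holds a single cohort, so there is nothing to split and no shifting mixture to explain the increase.

Keep the samples as they are. Estimate the treatment difference for each compound and class using six replicate trays per group, allowing for multiple comparisons. If the ferulic acid increase holds, report it as a salt response in this cultivar. A steady total is no contradiction, since one compound may contribute little to it or be offset by others.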